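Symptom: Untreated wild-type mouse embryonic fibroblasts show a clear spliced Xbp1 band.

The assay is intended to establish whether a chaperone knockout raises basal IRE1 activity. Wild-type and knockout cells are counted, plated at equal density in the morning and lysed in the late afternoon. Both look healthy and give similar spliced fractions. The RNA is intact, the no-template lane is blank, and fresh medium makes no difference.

Likely cause: The cells may still be responding to being plated. Routine passaging produces substantial splicing in MC3T3-E1 cells, with a maximum near 6 hours and recovery by 24 hours. A similar response here could conceal a basal difference between genotypes. It follows attachment and spreading, so switching from trypsin to EDTA is unlikely to help. Equal handling does not make an afternoon sample a resting sample.

Remedy: Repeat the comparison with at least 24 hours between seeding and lysis. Use the same surface and interval for both genotypes, keep them subconfluent, and harvest together. Include wells given 2 mM DTT for 6 hours, starting after recovery. Divide the spliced band intensity by the sum of both bands and report this fraction for each genotype.

Confirmation: Each line should match its own subconfluent culture left undisturbed for about 48 hours. Extend the wait if it reads higher. Because the effect varies by cell type and is unconfirmed in these fibroblasts, also sample both lines untreated at 3, 6, 9 and 24 hours after plating, in three independent runs.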